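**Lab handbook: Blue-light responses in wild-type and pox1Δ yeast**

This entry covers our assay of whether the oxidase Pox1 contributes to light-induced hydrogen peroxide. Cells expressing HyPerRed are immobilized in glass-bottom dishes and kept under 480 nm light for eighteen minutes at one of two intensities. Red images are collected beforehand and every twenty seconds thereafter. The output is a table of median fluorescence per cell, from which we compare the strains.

Pair every strain and intensity with an identically imaged HyPerRed-C199S control, and report the sensor relative to it.

1. **Record both probes on the same schedule.** C199S ignores peroxide, so it reveals how much fluorescence the blue light destroys. We assume both probes bleach equally.
2. **Normalize each cell to its pre-light value.** The result, f(t), removes differences in expression.
3. **Keep runs that decline.** Bleaching can outpace brightening while peroxide accumulates, giving a plateau of around two minutes and then a fall that is faster at the higher intensity. Evidence for this timing is limited, so note what our microscope gives.
4. **Compute R(t) = f_sensor(t)/mean[f_C199S(t)] for each frame and intensity.** This is the essential step, because the response is visible only as slower fading than the control. A curve fitted to the sensor would remove part of that response.
5. **Compare R between strains.** If Pox1 supplies peroxide, its deletion should bring R closer to 1.
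6. **Add 0.4 mM peroxide to fresh cells under minimal illumination.** Only the active probe should respond, in both strains, confirming that the deletion leaves detection intact.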